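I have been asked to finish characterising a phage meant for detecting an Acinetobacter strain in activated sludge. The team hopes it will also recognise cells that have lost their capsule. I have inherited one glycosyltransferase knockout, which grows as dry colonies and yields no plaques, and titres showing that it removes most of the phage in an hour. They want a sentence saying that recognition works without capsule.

I cannot write that yet. Dry colonies show only that bulk capsule is gone, and leftover long polysaccharide could be catching the phage. An equally dry mutant might bind almost nothing.

I will compare the parent and at least two different capsule knockouts, running extracts from equal cell numbers on an alcian blue gel and measuring adsorption at 10 and 60 minutes, stopping the parent before progeny appear. Binding confined to strains with large polymer would implicate that material. The evidence comes from Klebsiella and differs among labs, so I must test it here.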